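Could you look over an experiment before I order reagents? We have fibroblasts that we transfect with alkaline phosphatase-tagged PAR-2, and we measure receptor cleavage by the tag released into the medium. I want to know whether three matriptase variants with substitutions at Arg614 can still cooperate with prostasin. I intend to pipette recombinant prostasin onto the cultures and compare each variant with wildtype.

Cotransfect full-length, active prostasin with its anchoring signal intact, and keep HAI-1 equal throughout. Added protein can make a working zymogen appear dead. That evidence comes from R614Q in HEK293 reporter cells, so compare both formats in yours.

After 48 hours, wash, collect medium for four hours, and strip with 10 nM trypsin for 20 minutes. Calculate released/stripped activity relative to empty vector. Include inactive versions of both proteases and each protease alone. Require prostasin-dependent release with R614Q before judging other variants. Wildtype cannot validate your stimulus, particularly since it can act without prostasin in fibroblasts.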